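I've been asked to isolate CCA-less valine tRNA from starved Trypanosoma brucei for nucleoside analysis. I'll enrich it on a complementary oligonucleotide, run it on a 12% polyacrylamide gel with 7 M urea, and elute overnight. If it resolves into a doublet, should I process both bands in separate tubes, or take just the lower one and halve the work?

Taking one slice means trusting speed to reveal a very small difference in length. But hairpins can persist in urea, and a different fold might cancel or reverse the advantage of being shorter. If that happened here, I'd analyse intact tRNA under the wrong name, and digestion to nucleosides would destroy the ends that could tell me so.

I know that this organism's tailless threonine tRNA runs above the intact form on 8% polyacrylamide with 7 M urea, though it's three nucleotides shorter. The cause is unsettled, and I have another tRNA and another gel, so I can't predict my order. I'll keep both bands and identify them by their 3′ ends. A deacylated portion of each will go into adapter ligation with a splint requiring complete CCA. Only intact tRNA should shift. I'll confirm the other fraction's missing tail by sequencing before digesting it.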